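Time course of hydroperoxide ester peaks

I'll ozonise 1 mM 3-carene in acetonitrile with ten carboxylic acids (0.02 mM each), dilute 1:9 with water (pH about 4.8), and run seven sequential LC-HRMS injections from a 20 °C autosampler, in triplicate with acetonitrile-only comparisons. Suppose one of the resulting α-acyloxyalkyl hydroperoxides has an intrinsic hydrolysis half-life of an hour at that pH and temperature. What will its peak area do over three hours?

Let's ask what the peak measures: ions of the intact ester at one accurate mass and retention time. Hydrolysis gives smaller products, and dilution into water leaves no Criegee intermediates to make more ester, so the area should follow what survives.

Could the neighbours change the rate? After dilution we have at most 2 µM of each acid and roughly 100 µM of carene products. To rival a one-hour half-life, a partner at 100 µM would need a rate constant near 2 per molar per second, which is implausibly fast for most organic peroxides or carbonyls here. The acids mainly set the pH, which our half-life already includes.

Could something else give the signal? A stable coeluting isomer from carene would leave a floor, and we would see that flat peak even if no ester had formed. It would have to match both formula and retention time, however, so we have no particular reason to expect a large one.

We should therefore see an exponential fall to about 50 percent at one hour, 25 percent at two and 12.5 percent at three, with a log slope near −0.69 per hour. The acetonitrile-only comparison should stay much steadier.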